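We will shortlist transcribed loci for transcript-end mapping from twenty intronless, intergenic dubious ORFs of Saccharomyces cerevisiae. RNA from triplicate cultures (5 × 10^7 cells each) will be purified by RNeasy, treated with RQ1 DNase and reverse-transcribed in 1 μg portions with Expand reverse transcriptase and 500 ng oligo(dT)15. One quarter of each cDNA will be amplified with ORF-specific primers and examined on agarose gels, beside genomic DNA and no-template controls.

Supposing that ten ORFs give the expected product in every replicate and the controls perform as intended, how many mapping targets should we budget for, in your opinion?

The first thing to weigh is leftover genomic DNA, because intronless ORFs give the same band from DNA and cDNA. Neither control tests for it: the genomic lane shows that the primers work, and the no-template lane never sees your RNA. Carryover could also repeat in all three cultures. Each PCR receives 250 ng of RNA equivalent, or roughly a few hundred thousand cells' worth, so about one genome in ten thousand surviving could give a faint band after many cycles.

Against that, the column removes most DNA, and DNase then cuts the remainder, with one break per strand within the amplicon being enough to prevent amplification. More tellingly, all twenty loci should be about equally represented in any surviving DNA. Substantial carryover would light up nearly all of them, while trace carryover would tend to give faint, erratic bands. To produce a reproducible ten out of twenty, it would have to sit in a narrow range where only the better primer pairs succeed. That is possible, but if the other ten are blank and amplify comparably from genomic DNA, transcription is the much likelier explanation.

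The other concern is whose transcript you are detecting. Oligo(dT)-primed cDNA does not reveal the strand, and in the compact yeast genome a band could come from an antisense RNA or a neighbour's untranslated region. That could well apply to some of your ten, and would matter if you were claiming new genes. They would still be transcribed loci, however, and end mapping is how you distinguish these cases.

I would budget for ten targets, with mapping primers for both strands. Include a no-RT reaction at the same RNA input and cycle number as a cheap confirmation, and re-digest and retest if it gives bands. I expect the shortlist to hold, although it may yield fewer than ten independent transcripts.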